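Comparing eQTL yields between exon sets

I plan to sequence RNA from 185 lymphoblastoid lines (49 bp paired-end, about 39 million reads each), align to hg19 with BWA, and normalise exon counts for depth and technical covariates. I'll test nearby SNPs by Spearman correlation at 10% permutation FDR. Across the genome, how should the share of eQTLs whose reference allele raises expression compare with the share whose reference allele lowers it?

Let's begin with the biology. Whether an allele appears in hg19 says little about whether it raises expression, and Spearman correlation treats both directions alike, so our baseline is an even split.

Now we consider alignment. Reads carrying non-reference alleles have extra mismatches and can be lost, making an exon appear more highly expressed in reference homozygotes. A nearby SNP linked to that variant then looks like an eQTL. Neither permutation nor technical covariates remove this, because the loss really does follow genotype.

How much can it contribute? BWA usually tolerates a single SNP in 49 bases, and only reads overlapping the variant are at risk. If, roughly, a fifth of an exon's reads overlap it and 5% of those are lost, the count falls by 1%, far below what 185 lines can detect. Substantial losses mainly need indels, clustered variants, paralogous sequence or short exons crossed by splice junctions. Even if such artefacts supplied 5% of discoveries, all favouring the reference, our split would be only 52.5 to 47.5.

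We should therefore expect nearly equal shares, with perhaps a few percentage points' excess of reference-raising eQTLs. Mapping bias can create individual false hits, notably in HLA genes, but should not dominate genome-wide.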